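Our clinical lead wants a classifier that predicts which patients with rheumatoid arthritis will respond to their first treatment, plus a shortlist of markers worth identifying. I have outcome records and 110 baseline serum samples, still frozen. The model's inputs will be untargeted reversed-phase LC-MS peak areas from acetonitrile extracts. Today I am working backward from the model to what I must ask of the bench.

My model cannot recover signal lost during extraction, and direct precipitation may discard protein-bound metabolites. I will request 1% formic acid in the serum first: mix 50 µL with 5.6 µL of 10% acid, then add 220 µL of cold acetonitrile. Less acid, or acidifying afterward, falls short. Signals should rise in both polarities, with steadier replicates mainly in positive mode. Evidence is limited and better prediction is not guaranteed, so I will compare intensity and variation in five pool replicates each way. Then everyone gets one method, since extraction shapes the shortlist.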